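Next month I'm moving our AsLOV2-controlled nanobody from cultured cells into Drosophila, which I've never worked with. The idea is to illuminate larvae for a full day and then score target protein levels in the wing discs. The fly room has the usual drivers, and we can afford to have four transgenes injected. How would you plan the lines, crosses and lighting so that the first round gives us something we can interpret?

I'd make four UAS lines: the switchable nanobody, the nanobody without LOV, a binding-dead switchable version, and your best backup switch, ideally a slower-recovering variant such as V416I. Keep tags and any degradation domain identical, and use one landing site, such as attP40 or attP2. I wouldn't spend a slot on C450A, because cysteine mutants can still respond to prolonged light through flavin photoreduction. If you later need a dark-state line, try Q513L, which disrupts the relay from the flavin to the Jα helix. It doesn't lock every fusion, so first check in your cells that it matches the dark parent after a day of light. Order now, since balanced stocks take two to three months, and check that the nanobody recognises the fly target or its tag.

Cross about ten en-GAL4 or hh-GAL4 virgins to five males of each line, including a fluorescent compartment marker. These drive expression in the posterior disc, leaving the anterior as an internal control. Use Tubby-marked balancers such as TM6B, or fluorescent ones, so you can genotype larvae. If constant expression is harmful or depletes the target early, add tub-GAL80ts, rear at 18°C and shift to 29°C a day before illumination.

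Collect eggs for four to six hours and rear at 25°C in darkness, handling under red light. At about 84 hours after laying, split each cross between lit and foil-wrapped dishes in the same incubator. Larvae burrow away from blue light, so use only 2 to 3 mm of food and keep it moist. Start with 450 to 470 nm at around 1 mW/cm², measured through the lid, and check food temperature. While awaiting the lines, test a few intensities on driver larvae for survival and developmental delay.

Dissect under red light and fix promptly, since the switch resets within minutes. Score posterior to anterior target intensity in about ten discs per condition, across three independent crosses, and stain for the nanobody too. The plain nanobody should change the ratio in both conditions, and the binding-dead version in neither. If those behave but the switch doesn't, illuminate cultured discs for a few hours to see whether light delivery is the problem.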